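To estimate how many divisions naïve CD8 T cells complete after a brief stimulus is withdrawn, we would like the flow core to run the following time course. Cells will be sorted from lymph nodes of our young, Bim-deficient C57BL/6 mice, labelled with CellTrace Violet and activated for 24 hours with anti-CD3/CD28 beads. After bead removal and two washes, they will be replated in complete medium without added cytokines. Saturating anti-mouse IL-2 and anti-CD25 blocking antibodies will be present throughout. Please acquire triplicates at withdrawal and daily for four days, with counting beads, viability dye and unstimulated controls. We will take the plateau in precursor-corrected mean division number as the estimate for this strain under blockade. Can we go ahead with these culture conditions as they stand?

My first concern is whether the cells survive long enough to show a plateau. Activated CD8 cells deprived of stimulus and IL-2 would normally die substantially over the next few days, and selective loss could masquerade as the end of division. But that death depends largely on Bim, which these cells lack. I expect enough to persist, and the counting beads and viability dye will show whether the precursor cohort is retained.

Next I check the dye range. First division should come roughly 30 to 40 hours after activation, so little dilution precedes withdrawal. With a one-day stimulus and IL-2 blocked, I expect a few divisions, perhaps two to four, against the six or seven that CellTrace Violet resolves. Even five divisions at 12 hours each would finish around three days after withdrawal, inside the window. Daily sampling suffices because the dye records cumulative history.

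Could endogenous IL-2 outrun the blockade? Saturating antibody typically means tens of nanomolar, whereas even 10 ng/mL IL-2 is below one nanomolar. Both ligand and receptor are blocked throughout, and production should fall once the beads are gone. Bead removal and two washes deal with carried-over stimulus.

Could the medium run out first? A few divisions give roughly four- to sixteenfold expansion, with demand falling as the cells return to rest, which is within the capacity of an ordinary proliferation culture. Precursor correction removes the overweighting of cells that divided most.

Bim deficiency might preserve cells that would have died in wild type, and blockade removes IL-2's contribution, but the estimate is explicitly for this strain under blockade. Sorting naïve cells from young mice addresses the strain's accumulation of memory-like cells.

I would go ahead with the culture conditions as they stand.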